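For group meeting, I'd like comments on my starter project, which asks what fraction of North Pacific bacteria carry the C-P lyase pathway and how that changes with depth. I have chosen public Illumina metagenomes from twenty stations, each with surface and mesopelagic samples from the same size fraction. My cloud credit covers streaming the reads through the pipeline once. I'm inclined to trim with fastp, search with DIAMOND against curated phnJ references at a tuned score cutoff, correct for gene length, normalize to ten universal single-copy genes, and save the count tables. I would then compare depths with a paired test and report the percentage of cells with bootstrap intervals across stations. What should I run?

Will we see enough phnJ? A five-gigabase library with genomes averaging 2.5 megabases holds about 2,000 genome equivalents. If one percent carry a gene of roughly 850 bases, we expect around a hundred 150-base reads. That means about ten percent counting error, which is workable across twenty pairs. Those hundred reads sit among more than thirty million, though, so just three false matches per million would double the estimate. Curating the references doesn't guarantee that short fragments of other proteins pass so seldom. How would we notice if they did? Pairing and bootstrapping would not expose a bias shared across stations, and one that varied with depth could even reverse the trend. This is only a possibility, but it is cheap to test, because a real pathway also needs phnI and phnM in roughly matching numbers.

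We should add both to our single pass and save each gene's counts separately, with best-hit taxonomy for these and the ten markers. After correcting for length and dividing by bacterial markers, we check whether the subunits agree in abundance, lineages and direction with depth. We report a pathway percentage and trend only where they do. Where they differ, we show all three and treat the high values as possible overestimates, remembering that sparse references could also depress the lowest.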